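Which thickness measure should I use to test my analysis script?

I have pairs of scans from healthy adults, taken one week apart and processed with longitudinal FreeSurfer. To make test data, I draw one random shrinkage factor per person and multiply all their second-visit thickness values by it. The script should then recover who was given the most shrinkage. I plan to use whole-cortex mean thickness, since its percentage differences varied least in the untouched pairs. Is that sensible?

Yes, go ahead with mean thickness.

Choosing the least noisy measure can mislead when the candidates also differ in how much their true change varies between people. That happens in natural ageing. Regions thin only partly in step, so averaging them removes some real variation along with the error, and the mean ends up about as reliable as an ordinary region.

You, however, apply one factor to all of a person's values. If every region shrinks by 2%, their mean also shrinks by 2%. The variance of true percentage change is therefore identical for every measure, and averaging loses none of it. A week of actual ageing adds practically nothing.

With equal signal everywhere, the measure with the smallest error variance is the most reliable, and you have already found it. Calculate each person's percentage change in mean thickness, plot it against the shrinkage you assigned, and check that the points follow the identity line. The scatter around that line should resemble the spread in your untouched pairs.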